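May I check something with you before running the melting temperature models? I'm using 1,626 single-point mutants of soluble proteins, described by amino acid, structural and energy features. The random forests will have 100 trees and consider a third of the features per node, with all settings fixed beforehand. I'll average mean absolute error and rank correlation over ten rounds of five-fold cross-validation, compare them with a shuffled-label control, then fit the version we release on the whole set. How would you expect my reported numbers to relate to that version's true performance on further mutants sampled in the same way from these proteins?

I start from what cross-validation assumes: held-out examples must relate to the training set as future examples will. Mutants cluster by protein and position, so I wonder whether random folds flatter the model by putting relatives on both sides. That could matter greatly for unseen proteins. Here, though, future mutants come from the same proteins by the same sampling, so they will have such relatives too. Fixing the settings beforehand also removes optimism from tuning.

The other assumption is that the tested model matches the released one. Each fold trains on about 1,301 mutants, whereas the release gets 1,626, or 25% more. Forests at this scale are usually still improving slowly, so I would guess at a gain of roughly a few percent in error. Ten rounds reduce partition noise but leave that offset intact.

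I therefore expect your numbers to be a fair, slightly conservative estimate. The released model's true mean absolute error should be a little lower and its rank correlation a little higher, although sampling noise could outweigh that small gap in any particular test set. I would report them as applying to further mutants of these proteins.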